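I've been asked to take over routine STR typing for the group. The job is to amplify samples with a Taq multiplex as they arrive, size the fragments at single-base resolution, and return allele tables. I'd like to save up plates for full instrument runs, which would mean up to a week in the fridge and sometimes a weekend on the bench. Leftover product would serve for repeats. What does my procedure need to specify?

It needs to say what happens the moment cycling ends, since Taq doesn't stop then. Y43CS Y-STR products develop a peak about a base beyond the true allele, even at 4°C, and at susceptible loci a few days on the bench leaves only the longer peak. Looking for split peaks would therefore miss the worst cases, and a repeat from the same well could simply confirm the wrong size.

I can't tell from our protocol whether this multiplex is prone to the same thing. I'll divide one control PCR three ways, running the first portion at once, freezing the second, and giving the third a week in the fridge plus a weekend out. Then I'll run the last two together. If both match the original, my schedule is fine on this score. If only the untreated portion gains a longer peak, stabilization stays in the procedure.

EDTA at about 3 mM or three volumes of formamide would do, but freezing takes no pipetting. Starting with my first batch, anything I can't run immediately goes to −20°C.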